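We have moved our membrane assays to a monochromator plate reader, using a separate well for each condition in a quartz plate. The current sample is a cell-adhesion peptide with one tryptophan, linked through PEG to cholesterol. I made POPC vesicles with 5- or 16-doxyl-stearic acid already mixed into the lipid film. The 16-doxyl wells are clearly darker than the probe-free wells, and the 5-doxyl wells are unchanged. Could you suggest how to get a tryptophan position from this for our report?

Please don't convert those wells into a depth. A buried tryptophan should normally be dimmed by both labels. The 16-doxyl group is mobile enough to visit the interface, in a plate just as in a cuvette, so its nominal position could put a surface residue 1–2 nm too deep. Run another plate as follows.

1. Give priority to water accessibility. Prepare acrylamide series with and without probe-free vesicles, keeping volumes equal and including blanks. Excite at 290 nm and correct for acrylamide absorbance. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched signal and [Q] is acrylamide concentration. Expect a surface residue to keep about 60–100% of its buffer Ksv and a buried one much less. Repeat with untagged peptide, since even a nonbinder can lose around a third.

2. Scan emission with and without vesicles. Bluer, brighter emission suggests burial. A peak near 350 nm, steady intensity or a red shift favors exposure. Anchoring can even uncover tryptophan that was shielded in aggregates in buffer.

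3. Establish binding, since peptide floating free would also seem exposed. Add increasing peptide to vesicles stained with di-8-ANEPPS, and read the 455/525 nm excitation ratio R at 670 nm emission. Fit R/R₀ = 1 + A[P]/(Kd + [P]). R₀ is the ratio without peptide, [P] is peptide concentration, A is the limiting fractional change and Kd is the apparent dissociation constant.

4. If the peptide binds and remains accessible, report cholesterol in the bilayer and tryptophan at or just above the headgroups. Claim burial only if strong protection and the spectra agree. Until then, call surface placement a working model with depth undetermined.

The evidence for this interpretation is narrow, and snorkeling is an inference that does not fully explain a silent 5-doxyl probe. Check that both probes entered your vesicles, for instance by EPR.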